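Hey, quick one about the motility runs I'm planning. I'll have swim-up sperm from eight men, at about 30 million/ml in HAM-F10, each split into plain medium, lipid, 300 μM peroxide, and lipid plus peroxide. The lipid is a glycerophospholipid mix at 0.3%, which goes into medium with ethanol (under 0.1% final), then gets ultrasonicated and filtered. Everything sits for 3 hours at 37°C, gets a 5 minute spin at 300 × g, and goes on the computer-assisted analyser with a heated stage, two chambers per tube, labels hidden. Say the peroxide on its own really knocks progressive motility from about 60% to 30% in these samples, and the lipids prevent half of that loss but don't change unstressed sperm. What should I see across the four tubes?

Peroxide costs you 30 percentage points, so preventing half of that loss gives back 15. Each man supplies all four tubes, which takes baseline differences out of the comparison, and the incubation, gentle spin and heated stage are common to them all.

The one thing that comes along with the lipid is the ethanol, so could that shift those two tubes? Under 0.1% is less than about 17 mM, which is too little to expect an appreciable change in motility over three hours. It also won't mop up peroxide directly, so it isn't a plausible source of a 15-point rescue. Individual men will vary in their starting values and peroxide sensitivity, and duplicate chambers will differ by a few points, but the pattern should be clear in the paired results.

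You should see mean progressive motility of about 60% in plain medium, 60% with lipid alone, 30% with peroxide alone and 45% with lipid plus peroxide.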